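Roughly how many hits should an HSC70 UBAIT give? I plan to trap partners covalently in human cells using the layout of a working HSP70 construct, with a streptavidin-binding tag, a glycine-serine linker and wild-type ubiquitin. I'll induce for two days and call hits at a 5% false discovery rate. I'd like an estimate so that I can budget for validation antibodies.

Your estimate would rest on an add-on behaving identically on two related proteins, although it has a cellular job of its own. When that job is marking things for removal, small differences between carriers can decide whether anything survives to be counted.

Your add-on is ubiquitin, and HSC70 normally escorts some clients toward degradation. Chains formed on ubiquitin's lysine 48 probably doom the fusion and its catch, making a busy chaperone seem to have no clientele.

Expect essentially no hits as designed. Wild-type ubiquitin can wipe out HSC70's signal even where HSP70 performs normally. With K48R ubiquitin, hundreds to over a thousand partners is realistic, depending on cells and replication. Hold the antibody order, rebuild with K48R, and run about twelve denaturing purifications against twelve from a matched control lacking ubiquitin's last two glycines.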